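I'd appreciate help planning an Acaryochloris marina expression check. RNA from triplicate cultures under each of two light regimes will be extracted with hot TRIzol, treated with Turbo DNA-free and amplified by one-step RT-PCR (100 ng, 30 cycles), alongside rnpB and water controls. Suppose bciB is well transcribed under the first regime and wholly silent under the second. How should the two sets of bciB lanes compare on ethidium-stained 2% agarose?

The wrong result to consider is a convincing bciB band from the silent cultures, despite good rnpB bands and clean water lanes. Working backwards leads to genomic DNA surviving extraction and digestion. With no intron to distinguish the templates, it would give the same product as the transcript. Water cannot reveal it, and rnpB would be positive either way.

The question is how much would survive. The A. marina genome is about 8 Mb, so 1 pg supplies roughly 100 copies. A visible ethidium band requires around ten billion short product molecules, and 30 cycles at realistic efficiency give roughly ten-million-fold to a few-hundred-million-fold amplification. A faint band therefore needs about 100 to 1,000 starting copies, and a strong one needs tens of times more.

TRIzol partitions most DNA away from the RNA, perhaps leaving 0.1 to 1 ng per 100 ng. A working Turbo DNase digestion should reduce amplifiable DNA by roughly a further thousandfold or more, leaving around 100 copies or fewer. That is at or below the visibility threshold. By comparison, a well-transcribed gene should supply very roughly a hundred thousand to millions of templates. Residual DNA could thus produce a trace, but erasing the contrast would require a substantially failed digestion, which is unlikely across all three cultures. A reaction without reverse transcriptase for each RNA would identify such a trace and is worthwhile before claiming complete silence.

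The first regime should give a strong bciB band of the expected size in all three lanes, while the second should give blank lanes or, at most, much fainter traces. The rnpB bands should be strong in both sets and the water lanes empty. Because rnpB and the positive bciB reactions will probably have plateaued, the gel will show a clear qualitative contrast without measuring a fold change.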